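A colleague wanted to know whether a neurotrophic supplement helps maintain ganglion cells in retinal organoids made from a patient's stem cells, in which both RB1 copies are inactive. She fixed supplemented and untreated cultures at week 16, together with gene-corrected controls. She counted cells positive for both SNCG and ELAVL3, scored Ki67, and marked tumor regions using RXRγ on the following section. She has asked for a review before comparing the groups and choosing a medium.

These counts cannot yet support a choice of medium. Dividing cone precursors in RB1-deficient organoids stain for SNCG and can transcribe ELAVL3, so a supplement that feeds the tumor could look like one that preserves neurons. Requiring both markers offers uncertain protection, and the RXRγ section does not reveal the identity of each counted cell.

She should give the ELAVL3 channel to a cone marker, alongside SNCG, Ki67 and a nuclear stain. If RXRγ labels ganglion cells in the corrected controls, she should try CRX or OTX2 and verify tumor labeling.

Working through z-stacks, she should separate SNCG-positive, cone-negative candidates from double positives and score Ki67 within each class. Dividing double positives by all SNCG-positive cells will show how contaminated each group is. The media should be compared on candidates per organoid, since tumor growth lowers percentages. Candidates that still cycle need a VSX2 panel to check for progenitors.

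This correction has not been benchmarked. Single-cell profiles, cleared of doublets and annotated from many genes, would give her an independent check.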